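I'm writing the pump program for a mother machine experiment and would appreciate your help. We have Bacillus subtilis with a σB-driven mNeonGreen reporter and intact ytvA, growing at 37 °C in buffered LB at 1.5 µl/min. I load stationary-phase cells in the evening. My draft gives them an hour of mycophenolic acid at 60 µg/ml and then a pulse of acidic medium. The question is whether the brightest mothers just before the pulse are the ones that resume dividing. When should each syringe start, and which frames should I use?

Plan for roughly seven hours of priming. One hour is borrowed from the timescale of fast stressors such as 40 µM CCCP, whose transient response is halfway up in about 20 minutes. Expect mycophenolic acid to take about ten times as long, around 190 minutes, and then hold its level. Your draft would deliver acid while the mothers are barely induced.

First, time a dye front from the switch to the channels. At your flow rate the delay can be about 50 minutes. Every switch time is the desired arrival time minus that delay.

After loading, allow 10–12 hours for uniform exponential growth, and record baselines.

Next, do a run without acid, imaging every ten minutes for at least ten hours of drug exposure. Compute (mean signal − baseline)/(maximum − baseline), and schedule the acid for when this remains above about 0.9. If you cannot fit in that run, use 6–8 hours and lean late, bearing in mind that this range is extrapolated from the half-maximal time.

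With a 50-minute delay and a plateau established by six hours, start the drug syringe at −50 minutes and the acid syringe at +370. They arrive at 0 and +420. Average each mother's frames from +360 to +410 and subtract her baseline. Verify that the mean trace is level over those frames before comparing scores with regrowth.

Include DMSO and ΔrsbP controls for specificity. Track elongation too, since prolonged guanine nucleotide depletion might affect acid survival by itself. Dying cells and crowded channels can create false peaks, so calculate averages with and without them, deciding exclusions from pre-acid frames only.

Your strain needs an imaging-only control as well, because blue light may activate σB through YtvA. The timings above come from a single setup with ytvA deleted, so recheck them on yours and after any dose change.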